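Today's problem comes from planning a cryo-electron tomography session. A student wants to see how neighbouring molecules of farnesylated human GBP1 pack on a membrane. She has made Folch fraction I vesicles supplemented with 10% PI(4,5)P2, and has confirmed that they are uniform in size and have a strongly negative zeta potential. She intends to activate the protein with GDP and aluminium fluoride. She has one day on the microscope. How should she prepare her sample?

She should begin by making different vesicles. Her zeta potential establishes charge, and charge does not guarantee that GBP1 binds. The membrane competes for the farnesyl anchors with the protein's own soluble polymers. On Folch, even with 10% PI(4,5)P2 or phosphatidylserine, she is likely to spend her day imaging free polymers beside naked bilayers.

Brain polar lipid extract is the best starting choice. Folch containing 25% cholesterol also supports binding, for reasons that remain unproven, and she should try it only with polar extract in parallel. Experience elsewhere is mixed, so she, like you, should verify the actual bottles in use. A spin will not do that, since polymers sediment with or without vesicles.

Here is her bench procedure. She extrudes the lipids to 100 nm and uses them at 0.5 mg/ml, with 10 µM GBP1 in a magnesium buffer. Activation takes 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 10–15 minutes at room temperature. GTP is unsuitable when you want a lasting coat.

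To see whether protein reaches the membrane, she includes 0.5% rhodamine-PE and attaches Alexa Fluor 488 near the C-terminus. Exciting at 495 nm and removing the contribution of directly excited rhodamine, she computes the FRET ratio, I590/(I590 + I520). It should climb clearly from its value before activation. For every composition, she then varies the protein concentration to find the plateau, which should lie near 10 µM for polar extract.

Next she stains tenfold dilutions, including one from a lipid-free reaction, and inspects both vesicle rims and background. Wheels about 59 nm wide with dense hubs are free polymers, as are short tubes banded every 8 nm. She wants a border about 28 nm thick that hugs each vesicle. Stain may alter these cryo-EM sizes somewhat. When that border and the FRET increase occur together, she can freeze her grids.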